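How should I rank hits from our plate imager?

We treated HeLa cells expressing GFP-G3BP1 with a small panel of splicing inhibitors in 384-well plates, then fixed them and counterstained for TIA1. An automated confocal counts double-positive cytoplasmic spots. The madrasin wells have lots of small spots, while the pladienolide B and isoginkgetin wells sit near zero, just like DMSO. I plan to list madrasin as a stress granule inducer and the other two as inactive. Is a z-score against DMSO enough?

Rerun the plate with every compound and DMSO both with and without arsenite (0.25 mM, final 30 min). Your controls have almost no granules, so no score can reveal a decrease. Splicing inhibition suppresses stress granules, and your two "inactive" compounds may nearly abolish them under stress.

1. Include several pretreatment times. Start with 100 μM isoginkgetin for 4 h and 0.5 μM pladienolide B for 6 and 24 h. Export granule area as well as the percentage of positive cells, since granules can shrink before they disappear. Nest areas within independent experiments.

2. Identify the madrasin spots, using arsenite wells as positive controls. G3BP1 and TIA1 also enter other assemblies, so co-stain for eIF3b, eIF4B and RPS6, scoring each by line profile.

3. In separate wells, add cycloheximide (100 μg/ml, 30 min), which dissolves canonical granules, or pretreat with ISRIB (5 μM, 3 h), which counters eIF2α-dependent assembly. Measure phosphorylated over total eIF2α too. Expect madrasin spots to lack all three markers, resist both drugs and form without extra phosphorylation. Call them "stress-like granules". Judge the tests together, because noncanonical stress granules can fail individual ones.

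4. Confirm suppression with mechanistically different inhibitors, SF3B1 knockdown and a second stressor such as thapsigargin.

5. Test the probable cause, depletion of cytoplasmic mRNA. Check that arsenite still raises eIF2α phosphorylation, that cytoplasmic poly(A) FISH signal falls and that washout restores assembly. Use ethynyluridine labeling to check transcription, since blocking it also suppresses granules. Try rescue with transfected mRNA, including transfected wells without arsenite because mRNA alone can induce granules.

These conditions rest mainly on one human cancer line, so titrate them in your reporter cells. For now, report only that madrasin induces G3BP1/TIA1 puncta, which have not been shown to result from splicing inhibition.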